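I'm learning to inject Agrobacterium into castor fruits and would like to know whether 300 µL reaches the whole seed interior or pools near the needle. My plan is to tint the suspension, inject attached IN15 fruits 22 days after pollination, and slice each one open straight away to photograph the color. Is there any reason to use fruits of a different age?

**Best answer**

Your age is fine. Injection at 20–30 days is a problem when seeds must keep developing, because nearly all abort over the following 20 days. That is why people measuring oil changes in IN15 should wait until about 40 days.

You are slicing the fruits immediately, so your result is recorded before abortion could affect it. Older seeds would only tell you about spread at another stage, and you need no extra fruits to cover later losses. Inject at 22 days, cut them open, and take your photographs.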